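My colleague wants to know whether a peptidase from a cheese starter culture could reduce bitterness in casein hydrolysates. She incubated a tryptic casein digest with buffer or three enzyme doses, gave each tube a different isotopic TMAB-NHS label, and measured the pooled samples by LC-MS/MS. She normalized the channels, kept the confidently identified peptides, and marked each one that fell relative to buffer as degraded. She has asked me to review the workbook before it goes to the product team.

The workbook needs one major correction: peptides containing Tyr, His or Cys should come out of the quantification altogether. Contaminants in the labeling reagents can add iodine to Tyr and His or a cyano group to Cys. Each label is its own preparation, so one tube may lose more of a peptide than another for purely chemical reasons. In a treated tube this resembles degradation. In the buffer tube it conceals degradation or suggests a product. Neither normalization nor hydroxylamine treatment repairs this.

She should begin with a fresh search, placing TMAB on Lys and N-termini and allowing nontryptic C-termini. The variable modifications should cover Met oxidation, one or two iodines on Tyr and His (+125.897 and +251.793 Da), and Cys cyanylation (+24.995 Da). She should then verify that tag numbers agree with free amines, charges make sense, and most strong fragments belong to the b or y series.

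Next comes the exclusion, which applies to falling, rising and steady peptides alike and may cost around half her list. A confident match to an unmodified peptide earns no exemption. That is precisely the form being drained, and its altered counterpart may never be detected.

For the survivors, she can compute 1 − treated intensity / buffer intensity. Given a consistent dose response, at least 60% at the highest dose indicates a good substrate and 20–60% a weak one. Accumulating products belong in a separate table.

Her repeat should shuffle the labels, since true degradation stays with the dose. Her batches may be clean, but she should establish that by tagging identical untreated portions with every label and comparing ratio scatter for removed and kept peptides. Only equal channels with negligible side products would justify reinstatement.

Meanwhile, the product team should hear that the excluded peptides are untested. Any that matter for bitterness can be synthesized and assayed directly.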